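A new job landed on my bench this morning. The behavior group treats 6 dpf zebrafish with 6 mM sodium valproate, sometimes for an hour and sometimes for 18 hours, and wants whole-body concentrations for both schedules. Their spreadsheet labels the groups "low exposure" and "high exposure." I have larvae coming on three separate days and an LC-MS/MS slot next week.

Those labels could be backward. They assume a rise to a plateau, which relies on uptake and elimination rate constants staying fixed. Larvae this old have working livers and kidneys, and I cannot count on that.

My working expectation is about 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours. Valproate is largely ionized, so I anticipate only 1–3% of the bath, perhaps 180 µM at an hour and 60 µM by morning. A millimolar overnight estimate could be more than ten times too high. Results are mixed between labs, though, so I need to see what our fish do.

I will harvest at those three times, plus 30 minutes, 3 hours and 8 hours to find the peak. Each pool gets at least six larvae, and I will run the whole series on all three days.

Every pool will have the same 15-second wash in 1% bovine serum albumin. I also need larvae that are dipped and washed immediately, because carryover of 1% of their volume would contribute 60 µM, my entire expected overnight signal.

Standards go into blank larval matrix and should span 6–600 µM in tissue. I will weigh the pools and work out extract levels as tissue concentration × pooled mass / extract volume. The last extracts may be as weak as the first, so I won't predilute them.

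Taking density as 1 g/mL, I will divide ng/g of valproic acid by 144.2 to get µM. I will fit a plateau only if the points level off.

If they drop, I will assay the final bath, read its pH, review health scores taken at each harvest and search for metabolites. Metabolism is only a candidate explanation, and sluggish overnight larvae could point to toxicity.

Finally, I will ask for behavior at matching times, since protection may persist at lower levels. My report will relabel the groups by duration and state that brain exposure remains unmeasured.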